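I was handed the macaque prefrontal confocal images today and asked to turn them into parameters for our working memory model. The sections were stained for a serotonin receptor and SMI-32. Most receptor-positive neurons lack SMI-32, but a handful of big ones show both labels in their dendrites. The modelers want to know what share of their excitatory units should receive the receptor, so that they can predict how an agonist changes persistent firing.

That share might be zero. SMI-32 also stains some big multipolar neurons, probably interneurons, and my handful could consist entirely of those. I would then be wiring the drug's action into the wrong side of the circuit.

First I'll follow those dendrites home and look for pyramidal somata with one dominant trunk aimed at the pia. I'll also request receptor and neurogranin staining from the same area, checking that the big cells still show up. Until shape and neurogranin both support it, I won't enter these cells as pyramidal, even tentatively.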